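A parasite vacuole with a faint rim of immune protein is scored positive, just like a brilliant one. A kinase that dims the rim can therefore be overlooked, especially after strong interferon treatment, which possibly produces more target than the kinase can handle.

Similarly, about twenty minutes of β-catenin synthesis after fertilization can activate a sea urchin's skeleton-forming genes. Block synthesis any later, and the genes appear not to need the protein at all. The mechanisms differ, but each response is complete long before its input is.

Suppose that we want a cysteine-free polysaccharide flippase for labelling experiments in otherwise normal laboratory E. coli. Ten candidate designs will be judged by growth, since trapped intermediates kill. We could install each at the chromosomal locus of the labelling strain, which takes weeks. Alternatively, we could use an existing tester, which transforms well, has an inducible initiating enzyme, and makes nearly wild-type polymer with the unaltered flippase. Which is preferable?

The quicker route substitutes a threshold in one setting for performance in another. If that threshold is low, damaged and healthy proteins clear it together. A tester colony is the faint rim counted as positive, and a little flipping may sustain it as a short pulse sustains gene activation. We might commit to a crippled design.

Take the first route. Variants that rescue with induced pathway entry often fail at native expression, for reasons still unproven, and designed variants warrant the same suspicion. The tester's yield with an efficient flippase cannot tell us what a weakened one will face. Leave initiation under native control, and install each design while an inducible normal flippase protects the cells. Compare colony counts and sizes on dilution plates with and without inducer. Then remove the protecting copy from successful strains and verify polymer production.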